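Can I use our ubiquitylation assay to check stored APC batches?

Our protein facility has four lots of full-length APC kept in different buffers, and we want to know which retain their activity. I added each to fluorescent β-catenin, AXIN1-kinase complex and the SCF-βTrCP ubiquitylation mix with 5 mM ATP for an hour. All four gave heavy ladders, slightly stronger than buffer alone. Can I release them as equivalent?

Best answer: Not yet. At full kinase activity, AXIN1 drives so much ubiquitylation that good and damaged APC can look alike. Partially inhibit GSK3, which suppresses the APC-independent reaction most. Try about 5 µM CHIR-99021 for 30 minutes, checking the dose with a titration of fresh APC against buffer, since the optimum may differ in your hands. Then give every tube that same dose, including the buffer references. Measure the poly-ubiquitylated fraction of β-catenin, subtract the matching buffer value, and divide each lot's gain by that of fresh APC.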